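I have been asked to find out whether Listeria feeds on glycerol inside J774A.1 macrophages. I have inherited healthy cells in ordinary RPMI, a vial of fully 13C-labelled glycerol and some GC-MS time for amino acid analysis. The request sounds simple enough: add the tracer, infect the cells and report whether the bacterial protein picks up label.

A rushed answer could say that the bacteria ignore glycerol when the tracer never reached them. My RPMI holds 11 mM glucose, and even 2.5 mM can leave both host and bacteria unlabelled. I would like to keep a little for the macrophages' sake, but I could end up with beautiful cultures and a false negative. I will protect them by keeping the deprivation short instead.

So they get glucose until infection. Then I wash them and move to glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine, allowing no glucose in later changes. I will stop at around six hours and check viability and bacterial numbers against a glucose-fed flask.

I need host and bacterial protein measured separately, each corrected for natural abundance. Much stronger bacterial labelling would point to direct use, whereas two blanks would make me doubt delivery. Support for the glucose effect is slim, so I will put tracer in the glucose-fed flask too. I must also remember that withdrawal may exaggerate how much glycerol normally matters.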